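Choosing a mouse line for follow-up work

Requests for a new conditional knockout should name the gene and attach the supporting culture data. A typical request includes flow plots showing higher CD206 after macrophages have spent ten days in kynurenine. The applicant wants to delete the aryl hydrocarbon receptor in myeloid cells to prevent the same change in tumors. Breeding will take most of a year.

1. Hold the order. Such slow induction probably reflects quinolinate made by the macrophages, so you could delete the wrong receptor.
2. Culture cells with vehicle, kynurenine or quinolinate (20 µM each metabolite), with and without UPF648, which interrupts conversion at kynurenine 3-monooxygenase.
3. Verify that quinolinate drops, because a failed block proves nothing.
4. Look for kynurenine failing while quinolinate still raises CD206, since this bypass identifies the mediator. Persistent kynurenine activity favors direct signaling or another branch.
5. After a bypass, test NMDA receptor/Foxo1/PPARγ signaling by knockdown before choosing mice, because that route remains provisional.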